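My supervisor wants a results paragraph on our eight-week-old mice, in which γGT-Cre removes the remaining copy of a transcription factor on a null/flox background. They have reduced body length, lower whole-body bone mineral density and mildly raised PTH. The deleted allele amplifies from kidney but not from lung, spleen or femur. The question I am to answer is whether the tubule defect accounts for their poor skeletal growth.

Ordinarily I would cite the negative femur and declare the skeleton genetically intact, but that lets a limb speak for tissues with different embryonic origins. This driver can recombine in spine while leaving long bone negative, and both of my skeletal readouts include spine.

Before drafting, I will amplify the deleted allele from lumbosacral vertebrae, cord and tail vertebrae in several mutants, using an assay that distinguishes it from the inherited null. Ear will serve as my germline check. I will also look for curled tails in new litters and X-ray spines regardless of appearance, counting malformations against Cre-negative null/flox littermates.

Should the spine be positive, I will flag length and whole-body density as potentially confounded and rest any systemic claim on femoral measurements, minerals and hormones. A band alone would not prove harm, since the link to deformity is inferred and comes from a single gene. A reporter would locate the cells, and an adult-induced tubule driver would help test the attribution. For now, my paragraph must say that deletion in the axial skeleton has not been ruled out.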